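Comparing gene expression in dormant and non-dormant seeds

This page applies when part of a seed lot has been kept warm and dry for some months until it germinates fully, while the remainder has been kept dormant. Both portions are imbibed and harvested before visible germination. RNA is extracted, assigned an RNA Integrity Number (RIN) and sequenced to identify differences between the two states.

1. Budget for RINs about two units lower in the afterripened portion. Fully germinable seeds can show this loss, even after early imbibition.
2. Measure the gap in a pilot, since the estimate has little support across species or storage conditions.
3. Secure acceptance of scores near 6, with one tolerant library method, because requiring 7 could exclude the entire treatment.
4. Handle a consistent gap as a treatment effect confounded with dormancy. Adjusting it away can remove real signal, so include a second low-RIN group, incubated too cold to germinate, as a check.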